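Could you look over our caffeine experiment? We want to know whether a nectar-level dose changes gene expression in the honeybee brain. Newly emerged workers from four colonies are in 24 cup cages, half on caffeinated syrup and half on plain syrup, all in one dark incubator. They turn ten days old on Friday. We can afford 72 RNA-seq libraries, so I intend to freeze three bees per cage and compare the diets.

Freeze about ten per cage at random, and classify them before choosing brains. By day 8, even in darkness, some caged workers become forager-like while others remain nurse-like. That difference can involve ten times as many brain genes as a microbiota treatment, so uneven shares could mimic or mask a caffeine response.

1. Collect reference nurses and pollen foragers from your colonies.
2. Weigh bodies and guts, and score hypopharyngeal glands blind from 1 (degenerated) to 5 (full).
3. Keep gutted abdomens unwashed at −80°C, then extract them in hexane for ten minutes for GC–MS.
4. Divide each hydrocarbon peak by total hydrocarbon area, cluster with Euclidean distances and Ward's criterion, and label clusters using the references. Forager-like bees should average lower weights and gland scores.
5. Test whether caffeine changes state with a binomial mixed model. If so, select brains randomly. Otherwise, balance states across diets.
6. Fit expression ~ diet + state + batch, with cage within colony as random effects.

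The gain from adjusting has not been tested directly, so report the unadjusted fit too.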